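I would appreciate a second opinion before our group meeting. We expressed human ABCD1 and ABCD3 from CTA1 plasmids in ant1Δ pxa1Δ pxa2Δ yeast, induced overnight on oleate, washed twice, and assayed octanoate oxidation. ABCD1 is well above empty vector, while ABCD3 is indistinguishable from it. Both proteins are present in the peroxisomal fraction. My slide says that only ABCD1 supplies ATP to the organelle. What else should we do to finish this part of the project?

Hold that slide until you have repeated the assay with ethanol-grown cells. Yeast turns oleate into oleoyl-CoA, which ABCD3 handles well and which seems to compete with ATP. The effect survives washing. ABCD1 favours longer chains, so its success cannot validate the medium for ABCD3.

Preculture your existing strains in selective 0.5% glucose for at least a day. Then grow them overnight at 28°C with 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and their supplements. Exclude every source of added oleate, including Tween 80. Induction will be lower but sufficient.

Keep the octanoate assay unchanged, include a second set of cultures with oleate added, and give each medium its own vector control. A gain on ethanol that diminishes with oleate would suggest that your first result was a false negative.

That pattern would not prove competition, because media also affect metabolism and expression. ABCD3's role is supported only by oxidation so far, so check peroxisomal ATP with a targeted ATeam sensor before claiming uptake.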